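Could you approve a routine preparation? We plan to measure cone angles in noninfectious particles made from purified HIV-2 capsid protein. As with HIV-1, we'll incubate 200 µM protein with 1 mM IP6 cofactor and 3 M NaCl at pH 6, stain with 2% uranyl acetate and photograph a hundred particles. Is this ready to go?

Your mixture relies on one additive at over ten thousand times the protein's concentration, with no alternative tried. At that excess, hardly anything can be assumed inert. In one fluorescence assay, ordinary amounts of the solvent DMSO push the reporter dye out of its binding pocket, despite very low affinity, and the signal collapses.

Your NaCl may also work against you, though its mechanism is unknown. You could find no cones and condemn a sound preparation. HIV-2 assembly can depend on the anion, failing in 3 M chloride despite IP6, but starting within minutes in glutamate.

Please make two changes. Use 1 M potassium glutamate, and buffer with 50 mM potassium HEPES at pH 7.0 for cones and tubes, because the acidity that suits HIV-1 gives mostly spheres here. Keep your protein and IP6 concentrations, add the protein last, and allow an hour at 37 °C. Published results are mixed, so include one NaCl reaction at the same pH and compare the grids.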